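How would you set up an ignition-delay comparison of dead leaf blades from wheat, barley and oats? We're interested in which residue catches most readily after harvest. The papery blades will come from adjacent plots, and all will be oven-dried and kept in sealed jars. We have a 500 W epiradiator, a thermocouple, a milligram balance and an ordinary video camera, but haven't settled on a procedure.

Dew or rain before collection would be the usual concern, but oven-drying and sealed storage deal with that.

The choice that matters is how hard to drive something that already reacts quickly. A timed test distinguishes samples only while their responses take appreciably longer than the uncertainty in starting the clock. Beyond a certain intensity, they all finish within that uncertainty, and the readings describe the operator.

With your equipment, the tempting procedure is to drop the blades onto the disc, so the uncertain start is the drop itself. Fine wild grasses can burst into flame on contact at 500 W, and I would suspect the same of papery cereal leaves. You might then report three equally ignitable crops when the test had no room to show otherwise. A few filmed drops would tell you whether that applies to your material.

I would begin with less heat by keeping the leaves off the disc. Fit 2-mm wire mesh about 1 cm above it, and aim for 370–400 °C there with no sample present. Load 0.2 g cut into 2-cm lengths, and count frames until the first flame. Wild grasses take about 1–4 s this way, but those figures are only a guide for crop residue. Pilot all three cereals, increasing the gap if any ignites during loading and narrowing it if any fails to flame. Once all give clear delays, use that one gap for every run.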